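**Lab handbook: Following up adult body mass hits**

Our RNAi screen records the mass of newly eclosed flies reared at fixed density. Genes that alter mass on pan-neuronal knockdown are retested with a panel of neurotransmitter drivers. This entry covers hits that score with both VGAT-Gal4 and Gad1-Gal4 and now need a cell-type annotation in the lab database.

1. **Stain reporter crosses for Ilp2 and GABA in larvae and adults.** Mass at eclosion largely reflects larval growth. In larvae, the common lines mark different, partly GABA-positive populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). A double hit can therefore have two sources. Adult patterns need their own check.

2. **Cross the hairpin to Ilp2-Gal4, even if insulin readouts are normal.** IPCs seem to have insulin-independent effects on size. A phenotype implicates them, although this driver also weakly marks some nerve cord neurons.

3. **Repeat the VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80.** This protects IPCs specifically, whereas pan-neuronal Gal80 and tsh-Gal80 cannot distinguish them from other brain neurons. Against matched controls of the same sex, complete rescue implicates IPCs, partial rescue suggests multiple sites, and no rescue indicates other cells.

4. **Confirm reporter loss in IPCs.** Protection may be incomplete in roughly a fifth of larvae, imitating a second site.

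5. **Annotate the hit by driver name.** The label "GABAergic" requires an intersectional experiment validated by GABA staining.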